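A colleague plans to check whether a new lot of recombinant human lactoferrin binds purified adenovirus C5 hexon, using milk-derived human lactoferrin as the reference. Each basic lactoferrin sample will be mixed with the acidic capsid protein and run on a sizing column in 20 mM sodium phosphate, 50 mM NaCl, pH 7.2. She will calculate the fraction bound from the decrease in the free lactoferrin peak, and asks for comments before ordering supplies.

Both the buffer and the readout need changing. Even the reference would appear not to bind, because this charge-driven complex survives gel filtration at 5 mM NaCl and largely dissociates at 10 mM. The phosphate alone adds over 40 mM ionic strength.

She should dialyze all the proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and mix each lactoferrin with hexon in twofold molar excess. After five minutes on ice and a check for precipitation, she should run on Superose 6 Increase in that buffer. Her original buffer can serve as the comparison, with single-protein controls in both.

Peak loss cannot measure binding here, since free lactoferrin sticks to the resin at low salt whether or not any complex survives. She needs SDS-PAGE showing lactoferrin in the hexon fractions, followed by a high-salt wash for unbound protein and re-equilibration.

Native mass spectrometry in about 6 mM ammonium acetate can exclude a pure column artifact, although neither test establishes specificity or physiological function. I would approve the plan with these changes and judge the new lot by co-elution at 5 mM.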